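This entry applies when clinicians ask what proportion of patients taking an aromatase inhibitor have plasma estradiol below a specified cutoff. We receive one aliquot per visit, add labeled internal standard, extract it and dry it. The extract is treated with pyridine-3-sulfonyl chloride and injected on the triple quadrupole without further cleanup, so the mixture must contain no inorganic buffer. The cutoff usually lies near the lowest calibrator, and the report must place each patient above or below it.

1. Use quinuclidine free base in acetonitrile for the derivatization. It should perform like carbonate buffer, whereas the customary DMAP can forfeit over half the product. That could lift the quantification limit above the cutoff and leave patients unclassifiable, even with an internal standard. DMAP's usefulness with an activated aryl fluoride does not carry over.
2. Provide enough base for the liberated HCl, with one more equivalent for a hydrochloride reagent, because acid consumes it. Try 60 °C for 15 minutes, then adjust time and base to a plateau.
3. Verify the yield locally, since supporting evidence is limited. Derivatize equal spikes with quinuclidine and carbonate, and desalt both alike. Aim for about 100% from 100 × (quinuclidine product area)/(carbonate product area), using raw areas because internal standard ratios conceal losses.
4. Divert the early base peak and check suppression by post-column infusion, since suppression also costs sensitivity.
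5. Confirm that the quantification limit in plasma lies below the cutoff before calculating the proportion. Otherwise, an unquantifiable sample could belong on either side.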